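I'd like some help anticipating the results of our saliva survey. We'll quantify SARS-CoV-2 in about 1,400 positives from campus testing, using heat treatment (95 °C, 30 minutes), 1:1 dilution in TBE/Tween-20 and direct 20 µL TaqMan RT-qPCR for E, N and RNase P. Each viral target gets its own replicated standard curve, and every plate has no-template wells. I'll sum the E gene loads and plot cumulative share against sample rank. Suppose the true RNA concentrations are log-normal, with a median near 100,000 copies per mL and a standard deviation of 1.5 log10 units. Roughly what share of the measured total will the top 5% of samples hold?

Let's start with a perfect assay. A spread of 1.5 log10 units is 3.45 natural-log units, and the top 5% of a log-normal holds Φ(3.45 − 1.645), or about 96% of the total. With 1,400 samples we usually miss the rarest giants, so our typical share is slightly lower, roughly 94%.

Now suppose we got a badly wrong share with clean controls. We'd look at the brightest samples, since they dominate the sum and may lie beyond the standards. Our maximum should be around 10¹⁰ copies per mL, which with a few microliters of saliva gives a threshold cycle of roughly 13 to 14. That is measurable, although a baseline window set too late could distort it. Even undercounting all of the top 70 samples twofold would only take us from 94% to about 89%. Inspecting those curves and diluting the highest few would cover this.

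Could primer efficiency change who looks high? The E gene's own standard curve corrects for its efficiency, and a constant scaling error cancels in a share. A residual 5% slope error would make our spread about 1.43 or 1.58 logs, moving the share by only a couple of points while preserving rank. Sample-specific mismatches would have to hit several of the largest loads hard, and would show up as disagreement with N.

So we should expect the top 5%, about 70 samples, to hold roughly 95% of the measured total, plausibly 90 to 98% depending on the largest few.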